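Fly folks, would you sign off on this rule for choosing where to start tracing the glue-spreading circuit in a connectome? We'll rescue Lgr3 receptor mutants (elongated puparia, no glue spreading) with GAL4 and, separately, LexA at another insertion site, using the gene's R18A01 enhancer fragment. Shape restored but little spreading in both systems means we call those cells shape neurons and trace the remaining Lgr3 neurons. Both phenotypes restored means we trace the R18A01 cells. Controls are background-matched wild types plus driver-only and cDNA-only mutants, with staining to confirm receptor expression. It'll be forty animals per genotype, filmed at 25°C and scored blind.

GAL4 and LexA can each burden the neurons that express them, and either insertion could disrupt a gene, but two proteins at two sites make a shared accident of that kind less likely. Leaky cDNA would show up in your cDNA-only mutants, and staining covers failure to make the receptor. Temperature and filming apply equally to the wild types, so you would see if either discouraged spreading.

That leaves the piece both systems share, the R18A01 fragment. Besides driving expression, it is an extra copy of regulatory DNA, which could compete for transcription factors in the very cells you care about. It also puts both foreign activators into those same cells. If either effect impairs spreading, it could do so from both insertion sites, and agreement between the systems would simply reproduce the artefact.

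Would your controls notice? The driver-only animals are mutants, so they already fail to spread glue and cannot get any worse. The wild types spread normally but, as described, carry no driver. Staining could look perfect throughout. You could therefore restore shape, see little spreading twice, and set aside the R18A01 cells even though they control both phenotypes. I can't say this interference occurs, but your design cannot distinguish it from the result that sends you off to trace other neurons. Rescue of both phenotypes is safe from this ambiguity, since the behaviour would have survived whatever else the driver does.

So I'd sign off with one addition: film each driver alone in a background with functional Lgr3, at the same copy number as in the rescues, alongside the other genotypes. If those animals spread normally, apply your rule as a guide to where to start. If only one driver impairs spreading, base the decision on the other. If both do, a shape-only rescue says nothing about which cells control spreading, so keep the R18A01 cells as candidates and repeat the rescue with a different enhancer covering them before committing to the tracing.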